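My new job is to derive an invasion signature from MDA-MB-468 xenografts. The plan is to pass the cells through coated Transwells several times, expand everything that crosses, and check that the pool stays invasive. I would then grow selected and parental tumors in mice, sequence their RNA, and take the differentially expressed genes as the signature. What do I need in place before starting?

Above all, I must compare the enriched cells' share of the inoculum with their share of every tumor I sequence. That means finding a distinguishing marker beforehand, perhaps ploidy or copy number. Lasting invasiveness won't settle it. Selected MDA-MB-231 stays invasive, yet its tumors nearly all come from residual cells genetically like the parent, the enriched cells conceivably being weak at founding tumors. Should my line do likewise, I'd be comparing parental-like tissue with parental tissue. I'll split each tumor for marker analysis and RNA, and build the signature only from those where enriched cells predominate.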